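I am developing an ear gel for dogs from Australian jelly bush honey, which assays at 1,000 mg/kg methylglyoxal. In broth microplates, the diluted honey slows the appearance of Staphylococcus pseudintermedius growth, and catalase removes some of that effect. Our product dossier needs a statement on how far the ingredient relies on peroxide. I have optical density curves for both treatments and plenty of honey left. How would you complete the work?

Your honey is rich in methylglyoxal, whose inhibition catalase can also partly relieve, so the dossier could overstate its reliance on peroxide. Prepare a sugar syrup mimicking honey, with 1,000 mg/kg methylglyoxal. Test both at identical dilutions, with and without catalase, for 24 hours. Measure growth delays against the corresponding broth controls, because final density can conceal an extended lag. If the syrup shows negligible rescue, ordinary subtraction will do. Otherwise, only rescue clearly exceeding the syrup's supports a peroxide claim. Evidence for this adjustment is thin, so back it with a direct peroxide assay.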